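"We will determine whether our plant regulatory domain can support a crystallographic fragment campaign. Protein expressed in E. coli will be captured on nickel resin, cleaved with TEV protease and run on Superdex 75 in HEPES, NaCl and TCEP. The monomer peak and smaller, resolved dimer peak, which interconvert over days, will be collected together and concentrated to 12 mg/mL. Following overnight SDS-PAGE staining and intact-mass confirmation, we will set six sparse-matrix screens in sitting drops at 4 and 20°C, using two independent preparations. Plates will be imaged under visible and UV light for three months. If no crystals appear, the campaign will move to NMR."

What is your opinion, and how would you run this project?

Your decision rests on empty drops meaning that the domain crystallizes poorly, so I would ask what else could leave them empty. Degradation or incomplete TEV cleavage should show up in your gel and intact mass. Six screens at two temperatures give reasonable coverage, and 12 mg/mL is a sensible starting concentration. UV imaging could miss crystals if the domain lacks tryptophan, but visible imaging covers that.

The pooled peaks are harder to dismiss. Species that resolve on a column and interconvert over days are separated by a substantial kinetic barrier, possibly a domain swap. A disulfide is less likely with TCEP present. Pooling therefore puts two distinct particles in each drop, and the minor one can interfere with nucleation or poison lattice growth. SDS-PAGE and denaturing mass spectrometry would report the same clean chain for both, while a second preparation would reproduce the mixture. You could abandon a crystallizable domain with every quality check looking good.

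One could argue that the forms will equilibrate anyway during three months of incubation. However, nucleation can occur within hours or days, so slow exchange gives you a useful window with nearly homogeneous protein, particularly in the cold. Concentration will tend to favor dimer, and waiting overnight for a stained gel spends part of that window. Mixtures sometimes crystallize, but failure from one would be weak evidence against the domain.

I would run the project with two changes. First, collect the peaks separately, discarding the overlap, and screen the monomer as the main sample, with the dimer in its own drops if yield allows. Second, concentrate cold and set plates on the day of gel filtration, completing the gel and mass confirmation afterward on retained aliquots. I am fairly confident that pooling raises the risk of a false negative, although separation cannot guarantee crystals. If freshly separated protein also fails, moving to NMR is reasonable.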